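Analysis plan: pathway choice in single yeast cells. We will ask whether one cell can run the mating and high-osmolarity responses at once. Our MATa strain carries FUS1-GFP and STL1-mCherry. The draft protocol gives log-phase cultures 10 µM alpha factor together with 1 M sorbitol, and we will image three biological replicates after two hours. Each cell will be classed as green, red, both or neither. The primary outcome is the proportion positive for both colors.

Red-only cells can arise through death, which halts reporter synthesis and can produce spurious red fluorescence, imitating pathway choice. Pheromone with 1 M sorbitol can kill roughly a third of cells within two hours, several times the loss with 0.75 M KCl. We will therefore substitute 0.75 M KCl. Because survival may vary by strain, we will stain untreated, singly treated and doubly treated cultures with 0.01% methylene blue and report blue cells over total cells. Color classes will include only cells judged alive independently of either reporter.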